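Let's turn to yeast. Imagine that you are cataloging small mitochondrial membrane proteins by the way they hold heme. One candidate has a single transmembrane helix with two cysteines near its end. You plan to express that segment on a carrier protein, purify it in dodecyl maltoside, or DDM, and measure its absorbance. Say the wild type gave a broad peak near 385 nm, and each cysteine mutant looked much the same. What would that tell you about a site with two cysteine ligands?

It would be too early to rule one out. A mutant can only reveal the loss of a ligand that the wild type still has when it reaches the cuvette.

We know this can go wrong with the first hundred residues of the human transferrin receptor, fused to maltose-binding protein. Prepared in Triton X-100, that protein has a split Soret band near 370 and 450 nm, the mark of two thiolates. Prepared in DDM at twice the percentage, it peaks near 385 nm, just where its cysteine mutants peak in Triton. Most of the heme has probably let go of one cysteine. Similar fusions of CD74 and TNFα fragments keep the split either way, so you have to check which kind your yeast protein is.

Here is how. Take one batch of wild-type membranes and halve it. Extract one half with 1% Triton and use 0.1% from then on. In parallel, extract the other with 2% DDM and use 0.2% from then on. Your Triton should be fresh, stored dark at four degrees, because peroxides alter the spectrum. Your samples should be free of imidazole, because it displaces cysteine. Measure each against its own buffer, and look at the shapes.

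If they match, work in whichever you like. If they differ, do it again, adding a third portion in 1% DDM followed by 0.1%. Do both DDM portions differ from Triton? That suggests the type of detergent. Does only the stronger one differ? That suggests concentration. Has the difference vanished? Then look to the preparation. Whatever you find, you are describing a purified fusion, and coordination inside the mitochondrion remains a separate question.

When only one recipe reproducibly gives the split band, carry over its detergent and both concentrations, and purify the wild type and mutants together. Base your catalog entry on that comparison, and attach both wild-type spectra.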